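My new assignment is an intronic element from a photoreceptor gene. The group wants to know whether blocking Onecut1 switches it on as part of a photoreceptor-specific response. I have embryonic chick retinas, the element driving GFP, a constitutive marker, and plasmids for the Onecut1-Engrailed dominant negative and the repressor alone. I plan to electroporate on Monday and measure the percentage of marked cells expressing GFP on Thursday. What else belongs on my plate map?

Suppose I get a threefold rise. That would show that the fusion changes my reporter, but it also lifts the bipolar-cell Chx10 enhancer about 2- to 4-fold. I couldn't call my result a photoreceptor response. Empty vector wouldn't alert me, since it stays dark with either effector.

So the missing wells are unrelated enhancers, each with both effectors. I'll use Chx10 and two from other non-photoreceptor cell types, because one alone might happen to be flat. They need my element's backbone and enough positive cells to count on Thursday.

For every reporter, I'll divide the mean percentage with fusion by the mean with repressor alone. If all three references are flat, my ordinary comparison holds. If they conflict, I'll knock down Onecut1 independently and see whether my element still rises. If they climb together, I'll try dividing my fold change by theirs and look for a confidence interval entirely above 1, which suggests specificity if their background applies to my element. If they climb as far as mine does, I won't call it photoreceptor-specific.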